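Can something be real and still fail the standard definition? Inhibitory synapses are customarily recognised by a protein called gephyrin. Some, particularly small ones and those on cell bodies, have none detectable, so a census based on that protein selectively omits them.

Antibody neutralization is customarily recognised by infection falling by half. An antibody that blocks only a third at any saturating dose is active, yet scores as negative. Both definitions fit the familiar cases and erase a particular minority.

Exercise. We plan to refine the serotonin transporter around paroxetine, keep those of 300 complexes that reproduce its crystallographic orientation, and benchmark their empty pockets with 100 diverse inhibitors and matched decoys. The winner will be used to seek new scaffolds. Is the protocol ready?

Solution. Orientation defines a good model here, as gephyrin defined a synapse, and useful pockets that miss the definition would never be counted. Among class A GPCRs, flipped poses can give the best screener, while faithful ones can trail the crystal. The transporter may behave similarly, costing us scaffolds, but that needs checking.

Revise the selection so that pose excludes nothing. Rank by docking and protein quality together, and cluster the top 25 by interaction fingerprint, initially at a Jaccard distance of 0.6. Benchmark the crystal, the best native-like model and each cluster's top member, singletons too. Choose by early enrichment across inhibitor families, and retest on inhibitors withheld from that choice.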